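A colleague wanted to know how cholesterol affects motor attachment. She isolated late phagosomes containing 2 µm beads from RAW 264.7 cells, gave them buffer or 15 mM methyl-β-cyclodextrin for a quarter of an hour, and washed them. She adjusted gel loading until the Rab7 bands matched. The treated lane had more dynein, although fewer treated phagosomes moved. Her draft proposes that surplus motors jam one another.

A motor can remain on a membrane after its recruiter has gone. Cholesterol extraction is expected to release about half the Rab7 and flotillin while leaving dynein in place. Equalizing Rab7 would therefore put twice as many treated phagosomes on the gel. Her purified organelles also had no cytosol to supply extra motors.

She should first repeat the blot with equal bead counts, obtained from OD600 and a standard curve, and quantify each protein independently at linear exposures. Because other groups' findings are mixed, she needs her own dose series, with filipin confirming extraction.

Next, she should measure dynein fluorescence around 20 or more coded phagosomes per condition. The trace mean should agree with the new blot. A reduced standard deviation at the same mean would suggest that clusters have loosened.

Poor movement requires no change in motor number, so the jamming claim should go. Dispersal and Rab7 loss both remain candidates. Separating them requires a dispersing treatment, such as purified lipophosphoglycan, verified to spare cholesterol, Rab7 and dynein.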